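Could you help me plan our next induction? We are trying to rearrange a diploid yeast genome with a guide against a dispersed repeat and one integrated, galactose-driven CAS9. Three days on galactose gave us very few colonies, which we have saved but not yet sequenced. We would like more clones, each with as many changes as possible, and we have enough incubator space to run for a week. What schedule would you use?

Induce for two to four hours, then plate on glucose. Most cells should survive, averaging roughly three alterations apart from aneuploidy. Days of induction kill nearly everything and add little, probably because cutting itself eliminates CAS9 in the eventual survivors, halting further change. Genotype your saved colonies and expect most to lack the gene. Keep them, as they should be about as altered as pulsed clones, but count the event that removed CAS9 separately. Support for these numbers is limited, so sequence several clones from both schedules before scaling up.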